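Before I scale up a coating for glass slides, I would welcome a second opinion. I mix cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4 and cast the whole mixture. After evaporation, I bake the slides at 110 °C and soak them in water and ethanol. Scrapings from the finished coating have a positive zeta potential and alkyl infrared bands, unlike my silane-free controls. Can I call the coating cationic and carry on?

Yes, the straightforward reading is appropriate. Silane applied at pH 4 can be lost when fibrils are washed ahead of the cure, probably because it has not yet condensed. You cast the entire mixture and bake it before soaking, so that opportunity for loss never arises. Your measurements also come from washed material, which directly supports retention.

Keep your pH, reagent ratio, and order of operations. Cast the same amount per unit area on the larger batch, let the solvent evaporate in a hood, and bake for the same time at 110 °C. Finish with your water and ethanol soaks, carrying silane-free slides alongside.

Sample slides from several oven positions. Confirm the bands near 2850 and 1467 cm⁻¹, and measure zeta potential at the same pH and salt concentration for samples and controls. Accept the batch if the bands and positive charge remain consistent.

Describe the product as a cationic coating that withstands those soaks. Avoid claiming covalent grafting, since deposited polysiloxane would give the same signals.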